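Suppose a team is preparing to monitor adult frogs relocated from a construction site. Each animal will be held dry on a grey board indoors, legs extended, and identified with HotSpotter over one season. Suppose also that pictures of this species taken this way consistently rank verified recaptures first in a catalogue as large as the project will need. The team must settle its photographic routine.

Holding frogs underwater is useful when dry photographs leave true matches below first place, as happens in roughly 5–20% of adult agile frog recaptures. Here, however, known recaptures already head the list, with the intended species, setup and catalogue size. Submersion has no ranking errors to correct. The team should keep the plain board and continue extending the legs in the same way each time, which keeps their markings comparable. It should photograph the relocated frogs dry, as planned.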